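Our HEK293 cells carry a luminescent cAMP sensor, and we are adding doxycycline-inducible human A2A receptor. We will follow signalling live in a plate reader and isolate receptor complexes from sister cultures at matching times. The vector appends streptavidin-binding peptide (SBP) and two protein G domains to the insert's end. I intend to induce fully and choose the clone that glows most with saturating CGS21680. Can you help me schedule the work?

Begin by recloning. This cassette on the A2A C-terminus lowers agonist potency around twentyfold, and your selection could hide that twice over. Full induction supplies spare receptors, while saturating agonist obscures a shifted curve. Antagonist affinity would also look normal.

Place the protein G domains, a TEV site and SBP, in that order, ahead of the intact receptor. Its brief N-terminus can carry them although it has no signal peptide.

Next, raise about three clones each of tagged and untagged receptor. Adjust doxycycline until antagonist saturation binding shows similar, modest Bmax values. Titrate CGS21680 from baseline to plateau, making sure the sensor itself does not saturate. Keep lines whose tagged-to-untagged EC50 ratio is about one, within clone-to-clone scatter, and whose top responses agree. Support for this placement is narrow, so this comparison is your confirmation in the inducible system.

Schedule the time course last, with untransfected purification controls and a surface expression measurement. The sensor reports responsive receptors, whereas your eluate will also contain immature ones.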